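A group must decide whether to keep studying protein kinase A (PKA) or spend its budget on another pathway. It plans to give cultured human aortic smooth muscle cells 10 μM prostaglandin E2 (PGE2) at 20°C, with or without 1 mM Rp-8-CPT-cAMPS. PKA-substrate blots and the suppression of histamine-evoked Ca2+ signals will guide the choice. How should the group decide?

**What matters about pairing 10 μM PGE2 with a competitive cAMP antagonist?**
That dose saturates the functional response. Expect partly faded bands but undiminished suppression, which could wrongly suggest that PKA is uninvolved.

**Which measurement exposes the functional effect?**
Titrate PGE2 from ineffective to saturating doses in both conditions, comparing plateaus and midpoints independently of the blot. The plateau holds, while the midpoint concentration rises about threefold.

**Should an unchanged plateau redirect the budget?**
No. Suppression in these cells runs substantially through PKA, so the group should continue that work.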